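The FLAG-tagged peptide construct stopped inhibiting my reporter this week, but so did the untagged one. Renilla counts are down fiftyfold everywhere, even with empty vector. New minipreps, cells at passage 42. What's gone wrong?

Your transfection has most likely failed, so this run says nothing about the peptide. In order, suspect:

1. The new minipreps may carry endotoxin or contain less DNA than the absorbance suggests. Check on a gel and switch to endotoxin-free midipreps.
2. The cells may be tired or contaminated. Test for mycoplasma and thaw an early vial today.
3. The transfection reagent or Renilla substrate may have gone off. If firefly counts are normal, make fresh substrate and check the Renilla plasmid first.

To separate these, transfect old, proven DNA beside the new preps, spiking both with a trusted GFP plasmid. If only old DNA works, blame the preps. No GFP in either points to cells or transfection reagent, while good GFP with low counts points to lysis, substrate or reader settings.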